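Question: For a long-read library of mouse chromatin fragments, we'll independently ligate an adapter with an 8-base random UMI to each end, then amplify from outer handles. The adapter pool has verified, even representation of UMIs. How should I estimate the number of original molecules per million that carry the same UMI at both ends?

Best answer: Skewed synthesis would raise the collision rate, but your pool is known to be even. The remaining issue is whether two tags on a molecule are really separate draws, which fails if one can template the other. In single-adapter Tn5 libraries barcoded by droplet PCR, most dual-tagged reads match, probably because an untagged end folds back and copies the tagged one.

That route needs an end still awaiting its UMI during amplification. Your amplifiable molecules already have both, from separate ligations, so the ordinary calculation holds. The probability of a match is 4^(−8), or one in 65,536. Multiply by your molecule count, which gives about 15 matching molecules per million.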